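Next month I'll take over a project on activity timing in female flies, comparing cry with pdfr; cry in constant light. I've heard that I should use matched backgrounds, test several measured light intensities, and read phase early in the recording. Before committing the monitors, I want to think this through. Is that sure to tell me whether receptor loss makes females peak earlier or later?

No, it can't guarantee one direction, but it is the right way to learn whether one exists over my range. In young males lacking CRY and PDF signaling, brightness moves the activity peak by hours while cry controls stay nearly fixed. Whether females do likewise is unsettled, which is my reason to test it.

I'll start with about 30 young females per genotype at each of 30 and 1,000 lux, background-matched and run together at 25°C. I'll log lux and irradiance at the tubes. After five or six days of 12:12 light-dark, they'll get nine days of constant light.

Phase will come from each female's cosine peak on day two, in case rhythms fade, and rhythmicity and period from days three to nine. A group with scattered peaks gets no phase. For the rest, I'll subtract circular means, mutant minus control, and apply ((difference + 12) mod 24) − 12.

If both levels agree, I'll report that activity shift for the range. If they disagree, I'll book intermediate intensities and give each its own result.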